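A challenge that overwhelms an organism under artificial conditions may do little under natural ones.

Consider targocil, which blocks export of a cell-wall polymer in Staphylococcus aureus. It halts growth in broth, yet much higher doses can leave the polymer accumulating in serum, for unknown reasons. The general point is that potency belongs to the conditions in which it was measured.

Try this exercise.

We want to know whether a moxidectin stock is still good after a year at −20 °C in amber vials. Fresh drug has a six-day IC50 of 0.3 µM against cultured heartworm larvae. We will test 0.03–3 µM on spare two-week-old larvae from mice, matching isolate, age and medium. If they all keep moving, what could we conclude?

The solution starts with the benchmark, which comes from an artificial setting. Such benchmarks tend to promise too much effect elsewhere. Culture stands where broth did, and the mouse where serum did, so continued movement says nothing about storage. We might discard perfectly good drug.

Unlike the bacterial case, the assay liquid is unchanged, and the difference lies in rearing. Cultured larvae are motile but stunted, and probably frail. Mouse-reared larvae have an IC50 of roughly 50–65 µM, so fresh drug would fail here too. Compare stored and fresh stocks side by side at 0.3, 3, 10, 30, 60 and 100 µM, with matched vehicle, after checking that the top doses dissolve in complete medium.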